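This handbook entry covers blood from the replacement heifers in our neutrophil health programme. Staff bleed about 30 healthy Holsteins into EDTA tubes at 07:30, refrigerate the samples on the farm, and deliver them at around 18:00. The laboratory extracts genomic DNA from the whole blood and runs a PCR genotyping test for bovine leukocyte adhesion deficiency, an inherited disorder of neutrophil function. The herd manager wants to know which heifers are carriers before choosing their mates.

The measurement here is a DNA genotype, which does not require living cells. A day in the refrigerator is a problem when neutrophils are to be isolated for viability, phagocytosis or oxidative burst assays. They enter apoptosis within hours despite chilling, so that work needs isolation to begin within three hours of bleeding. A heifer's genotype does not change as her cells age, and chilled EDTA blood yields DNA suitable for PCR for days. Keep the evening delivery and follow the usual procedure.

1. Read the ear tag and label the tube while the heifer is still restrained. A swapped identity gives a convincing result for the wrong animal.
2. Use a fresh needle for each heifer, fill the tube to its mark and invert it gently several times. This avoids carryover and prevents clots that hinder extraction.
3. Hold the tubes at about 4°C and bring them back with the staff in a cool box. Cold and EDTA slow DNA degradation well enough that a separate courier would add nothing.
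4. Check the tubes against the animal list on arrival, and note any twins. Cattle twins often share blood cell populations, so confirm their genotypes from hair roots.
5. Extract DNA that evening or the next morning according to the kit instructions, including an extraction blank to reveal contamination. No viability stain is needed, because dying cells still supply template.
6. Check DNA concentration and purity, then run the test with known carrier and non-carrier controls and a no-template control. These show that the assay distinguishes the genotypes and that the reagents are clean.
7. Repeat failed or ambiguous reactions, and report each heifer's status by ear tag. Advise the manager to avoid mating carriers to carrier bulls, because each resulting calf has a one in four chance of being affected.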